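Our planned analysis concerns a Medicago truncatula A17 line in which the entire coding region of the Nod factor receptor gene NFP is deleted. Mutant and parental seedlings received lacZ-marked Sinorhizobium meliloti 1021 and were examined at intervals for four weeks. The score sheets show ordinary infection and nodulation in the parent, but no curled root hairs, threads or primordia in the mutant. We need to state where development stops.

We will assign the block to the first missing event, using the scores already collected. A second, more compatible strain is needed when an allele retains some activity, because a middling partner such as 1021 can then make failure seem earlier than it otherwise would. This line lacks the whole coding region of an essential receptor, leaving no residual activity for a better partner to draw on. We will therefore tabulate the fraction of plants reaching each stage and report arrest before root hair curling, naming the inoculum as usual.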